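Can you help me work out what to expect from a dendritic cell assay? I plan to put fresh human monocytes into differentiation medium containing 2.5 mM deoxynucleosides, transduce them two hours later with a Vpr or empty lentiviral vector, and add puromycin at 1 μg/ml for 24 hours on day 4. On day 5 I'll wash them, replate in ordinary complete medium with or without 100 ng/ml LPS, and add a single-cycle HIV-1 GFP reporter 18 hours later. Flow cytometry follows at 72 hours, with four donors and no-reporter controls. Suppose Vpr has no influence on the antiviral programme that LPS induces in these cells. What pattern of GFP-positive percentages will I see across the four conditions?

Let's follow the cells up to the moment the reporter arrives. We added deoxynucleosides to offset SAMHD1, which starves reverse transcription of dNTPs. Could they keep the cells permissive and hide the LPS block? The enlarged pools would have to survive a wash and 18 hours in ordinary medium while SAMHD1 keeps degrading them, which is unlikely. LPS also induces interferon-driven blocks that extra dNTPs wouldn't remove.

That returning restriction means we should expect modest infection without Vpx, roughly a few percent depending on dose and donor. This only obscures the comparison if unstimulated cells approach our no-reporter background.

We might also see Vpr shift the baseline through effects on survival or reporter expression, so we compare each vector's LPS wells with its own untreated wells, gating on live cells.

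Our four bars should therefore show the highest GFP percentages in empty-vector and Vpr cells without LPS, and much lower percentages in both with LPS, probably down severalfold or more. The two untreated bars needn't match exactly, but within each donor the fold drop should be similar, with no selective rescue by Vpr.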